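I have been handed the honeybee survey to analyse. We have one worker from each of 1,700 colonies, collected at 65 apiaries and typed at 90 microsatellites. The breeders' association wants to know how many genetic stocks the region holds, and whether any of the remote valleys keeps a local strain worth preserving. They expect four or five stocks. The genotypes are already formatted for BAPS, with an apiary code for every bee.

Any grouping of apiaries is also a grouping of bees, and BAPS scores both with the same analytical log marginal likelihood (logML). With the bees, loci and model unchanged, the best grouping of bees must score at least as well as any grouping of apiaries.

That gives me a test, which I need. A maximum K of 20 sounds generous, but it also limits how finely the bees are divided at the start. A slightly distinct valley strain could be swallowed in every replicate.

So I will cluster whole apiaries first, ten times at K = 30, and note the top logML. Then I will cluster single bees, replicating at maxima of 100, 300, 500 and 800, until the score reaches that mark and stops rising. Levelling off beneath it means the search is stuck. If our version permits, I will also start from the apiary solution.

Those maxima rest on little evidence, so my scores must decide. I will keep the top partition and check small clusters for related colonies before calling them strains.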